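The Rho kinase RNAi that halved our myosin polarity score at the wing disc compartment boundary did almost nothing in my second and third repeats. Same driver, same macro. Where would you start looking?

I'd start by checking whether the knockdown worked in the repeats, particularly whether the crosses ran cooler, since Gal4 activity depends strongly on temperature.

1. Knockdown may have been weaker. Compare incubator records and larval ages, then repeat at 29°C with timed egg collections and similar crowding. Adding UAS-Dicer-2 helps long hairpins.

2. The genotype may be wrong. Non-virgin mothers, a contaminated stock or balancer larvae would dilute the effect. Set fresh crosses and select using larval markers. Driver GFP alone doesn't prove the hairpin is present.

3. The measurement may have shifted. The same macro can miss the junctional plane or boundary, so inspect its overlays and rescore all three experiments blind.

4. The first result may be an overestimate. Plot individual discs to see whether a few outliers or unusually high controls produced it.

Your existing images offer the quickest test. If the driver is compartment specific, compare junctional myosin inside and outside its domain. Loss only in the first experiment suggests failed knockdown, while a mix of affected and normal discs suggests mixed genotypes. Check raw intensities too, because equal loss at boundary and ordinary junctions leaves a ratio unchanged.

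Next time, stain for phosphorylated myosin light chain alongside matched controls, aiming for ten discs each. If it stays inconsistent, use an independent hairpin or brief Y-27632 treatment.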